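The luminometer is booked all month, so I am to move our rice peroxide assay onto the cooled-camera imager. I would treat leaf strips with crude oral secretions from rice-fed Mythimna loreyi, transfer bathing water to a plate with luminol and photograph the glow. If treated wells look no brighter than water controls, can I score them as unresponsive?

I cannot, because these secretions reduce luminol's glow even at 1:500, so dark wells could conceal a burst. That isn't established for my imaging format, so I will first photograph 2 µM H2O2 in water with and without working-strength secretions, using luminol after five minutes. A dimmer well with secretions means interference.

For the leaves, I will dialyze the secretions in 3.5 kDa tubing and include the retained material in that check. Then I will give it to water-rested strips at 1:100, imaging samples beside water controls beforehand and at one, three and five hours.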